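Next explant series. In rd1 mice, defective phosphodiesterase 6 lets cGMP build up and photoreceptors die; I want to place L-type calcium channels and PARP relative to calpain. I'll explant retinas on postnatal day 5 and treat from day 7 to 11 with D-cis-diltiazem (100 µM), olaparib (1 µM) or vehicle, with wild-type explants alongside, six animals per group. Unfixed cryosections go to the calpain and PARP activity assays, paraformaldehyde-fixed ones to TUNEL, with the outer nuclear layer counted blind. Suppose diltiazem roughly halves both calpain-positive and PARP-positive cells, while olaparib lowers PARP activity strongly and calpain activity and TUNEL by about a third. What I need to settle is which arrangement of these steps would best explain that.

Excess cGMP holds cyclic nucleotide-gated channels open, depolarising the rod and opening L-type channels. Calpain is activated by calcium, while PARP responds to DNA damage and consumes NAD+. Blocking one step should lower the activities downstream of it.

If either drug reduced cGMP synthesis, everything would fall together and this ordering would fail. However, neither is a recognised guanylate cyclase inhibitor, and 1 µM olaparib is an ordinary dose for its target. Lower calcium would, if anything, stimulate the photoreceptor cyclase through its activating proteins. Reduced synthesis is therefore a poor explanation.

The best fit puts diltiazem-sensitive calcium entry upstream of both enzymes, with PARP upstream of part of the calpain activation. The sequence runs from cGMP through depolarisation and L-type channels to PARP, then calpain and death, with a parallel route from calcium directly to calpain. That branch explains why strong PARP inhibition removes only about a third of the calpain signal. PARP probably acts indirectly, perhaps by draining the energy needed to export calcium, and the matching fall in TUNEL supports its contribution to death.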